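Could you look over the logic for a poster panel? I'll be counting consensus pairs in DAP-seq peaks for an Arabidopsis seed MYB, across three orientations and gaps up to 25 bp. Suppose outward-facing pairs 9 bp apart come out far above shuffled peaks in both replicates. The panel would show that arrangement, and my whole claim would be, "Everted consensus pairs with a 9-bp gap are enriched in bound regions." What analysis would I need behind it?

Your planned count is enough. Such counts mislead when someone takes a lack of signal at tight spacings as absence, since certain plant MYBs, everted at 0–1 bp, prefer non-consensus bases in one half-site. Your sentence only asserts that one arrangement is enriched, and overlooked sites of another kind could not undo that.

Fix the consensus, the gap definition and the window around each summit before you start. Merge overlapping windows so that no pair is counted twice. Shuffle the sequences many times, preserving dinucleotide composition, and run the identical search on every shuffled set.

For each replicate, divide the real count at 9 bp by the mean shuffled count. Use the spread among shuffles to assess significance, correcting for all the orientations and gaps you searched. Put the raw count beside the ratio so that viewers can see how many sites support it.

If the excess is as clear as you suppose, print the sentence as written.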